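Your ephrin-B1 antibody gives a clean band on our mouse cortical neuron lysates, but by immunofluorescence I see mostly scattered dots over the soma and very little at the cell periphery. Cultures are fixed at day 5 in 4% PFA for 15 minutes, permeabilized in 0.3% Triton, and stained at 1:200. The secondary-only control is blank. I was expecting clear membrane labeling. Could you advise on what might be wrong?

The likeliest cause is the 0.3% Triton, which can extract ephrin-B1 from the plasma membrane after brief fixation, leaving mainly the intracellular pool. Stain sister coverslips with your current protocol, with no detergent, and with 0.05 to 0.1% saponin kept in the block, antibodies and washes. Fix in warm 4% PFA with 4% sucrose for 10 to 15 minutes, and incubate the primary overnight at 4°C.

Check the immunogen on the datasheet, because a cytoplasmic epitope needs permeabilization. If it is extracellular, you can also label live neurons for 20 to 30 minutes at about 10°C, then wash and fix. Cooling limits uptake, although the antibody may still cluster the protein.

The dots may also be real. Ephrin-B1 forms clusters and is internalized after contact with EphB receptors, so even good surface staining often looks punctate. Surface levels may also be modest at day 5. If gentler conditions restore peripheral signal, extraction was the problem. If not, try day 10 to 14 cultures, with phalloidin to outline the cell edges.

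Finally, a clean blot and blank secondary control do not establish specificity in fixed cells. Ephrin-B1-transfected cells will show whether the antibody detects membrane protein under your conditions. If the dots survive an effective knockdown, they are probably nonspecific, and I would switch to an antibody against another epitope.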